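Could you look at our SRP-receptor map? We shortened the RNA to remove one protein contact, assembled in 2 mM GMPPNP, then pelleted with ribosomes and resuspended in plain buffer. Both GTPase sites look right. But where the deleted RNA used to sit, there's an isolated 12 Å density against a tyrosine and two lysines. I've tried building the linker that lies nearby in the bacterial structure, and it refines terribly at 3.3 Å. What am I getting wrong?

My best bet, without seeing the map, is that you are building protein into a free GMPPNP. The size fits, with guanine stacking on the tyrosine and phosphates binding the lysines exposed by your deletion. Pelleting leaves liquid behind, and even 5% carryover gives 100 µM.

Remove the linker, confirm the density in both half-maps, and compare its size with your GTPase-site nucleotides. Fit GMPPNP, looking for a flat base about 3.5 Å from the ring, then compare other additives. Flexible linkers often diverge between species, so reconsider yours only if a low-pass filtered map connects the density to the chain.

At 3.3 Å, the fit alone won't prove identity. Pellet through a nucleotide-free sucrose cushion, then freeze with and without 2 mM GMPPNP added back. The blob should weaken and return, while the enclosed GTPase sites stay occupied. Until then, if the fit holds, report it as consistent with GMPPNP, probably from the 2 mM assembly mix, and draw no mechanism from it.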